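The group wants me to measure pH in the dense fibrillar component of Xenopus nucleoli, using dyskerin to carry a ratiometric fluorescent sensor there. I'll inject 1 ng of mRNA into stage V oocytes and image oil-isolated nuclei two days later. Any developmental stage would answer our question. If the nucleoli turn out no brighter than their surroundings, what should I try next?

Uneven expression between cells is the familiar worry with sensors, but a ratiometric readout cancels that.

The weak point is that my carrier needs a vacancy in something already built. Where occupants stay put, extra copies merely swell the free pool.

These nucleoli predate the injection, so my sensor would mostly report nucleoplasm. I could wrongly find no pH difference, or waste weeks increasing the dose.

Tagged dyskerin and Nop10 don't detectably build up in oocyte nucleoli, probably because their sites are filled and slow to clear. More mRNA is therefore unlikely to help. Gar1 and Nhp2 do concentrate in the dense fibrillar component, so I could keep the oocytes and move the sensor onto Gar1. If dyskerin must be the carrier, I'll switch to embryos, where it accumulates, trying 100–500 pg at the one-cell stage and imaging after gastrulation. With either carrier, I'll confirm nucleolar enrichment before reading any pH.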